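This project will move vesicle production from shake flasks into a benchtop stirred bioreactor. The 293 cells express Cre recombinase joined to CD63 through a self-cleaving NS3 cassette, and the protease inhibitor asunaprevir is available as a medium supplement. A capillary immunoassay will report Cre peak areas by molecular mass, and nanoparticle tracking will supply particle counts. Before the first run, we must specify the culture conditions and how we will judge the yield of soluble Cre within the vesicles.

**Conditions.** The reactor will receive no asunaprevir, because uninhibited cleavage appears slow enough to permit both sorting and release. Inhibiting during culture and washing afterward would leave Cre almost entirely tethered, and warming purified vesicles for up to 72 hours does not appreciably free it. We will therefore treat cleavage as fixed at isolation.

**Controls.** One small culture with 3 µM asunaprevir will locate the fusion peak. Another, expressing unanchored Cre, will measure passive loading.

**Sampling.** Vesicles will be harvested at 48 hours, purified at 4°C, and assayed fresh or after storage at −80°C.

**Endpoints.** We will report cleaved fraction as free area/(free area + fusion area). We will also divide free area by particles loaded, since premature cleavage could produce a high fraction with little cargo. Free Cre will count as internal only if it survives proteinase K alone and is digested when detergent is added.

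**Limits.** Support comes from representative blots in one producer line, so we set no numerical pass mark and will verify the reactor material directly.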